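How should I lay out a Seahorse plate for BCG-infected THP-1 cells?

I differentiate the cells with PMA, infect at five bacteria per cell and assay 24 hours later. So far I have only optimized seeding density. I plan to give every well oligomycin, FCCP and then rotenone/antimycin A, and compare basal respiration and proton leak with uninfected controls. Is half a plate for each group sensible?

Best answer: Split each half again, so that at least six wells per group get vehicle instead of FCCP. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can push oxygen consumption above baseline. Subtracting that reading as background would make basal respiration and leak negative, and even a smaller rise exaggerates suppression.

For each group, average the normalized post-rotenone/antimycin A minima of its vehicle wells. Subtract this from the last baseline for basal respiration, and from the oligomycin minimum for leak. Evidence is limited, so check whether final rates differ with and without FCCP.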